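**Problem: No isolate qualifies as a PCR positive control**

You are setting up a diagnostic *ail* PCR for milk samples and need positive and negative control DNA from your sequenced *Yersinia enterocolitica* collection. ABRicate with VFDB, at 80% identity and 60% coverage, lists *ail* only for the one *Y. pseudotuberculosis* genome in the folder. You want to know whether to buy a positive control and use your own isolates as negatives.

**Action:** Assign no controls yet. At these settings, the search can overlook every *Y. enterocolitica* carrier while reporting other virulence genes and *Y. pseudotuberculosis ail*. The likely, though unproven, reason is a reference from another species. Your supposed negative controls could therefore amplify.

Download the genome of a known *Y. enterocolitica* carrier and repeat the command unchanged. A miss makes your negatives uninformative. Next, annotate your collection with Bakta and verify candidates by alignment to *ail* from the same species. Select both kinds of control from those verified calls.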